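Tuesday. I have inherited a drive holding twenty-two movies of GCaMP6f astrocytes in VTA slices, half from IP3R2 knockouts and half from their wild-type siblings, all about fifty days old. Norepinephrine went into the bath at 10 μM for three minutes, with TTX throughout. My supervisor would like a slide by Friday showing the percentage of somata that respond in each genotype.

Before anything else, do our wild types respond? Almost every soma can at this dose, but labs disagree, and even higher doses can produce nothing obvious. Nobody knows why. If ours are flat, flat knockouts tell me nothing, and I will ask for hippocampal slices as a positive control.

Next, would a percentage capture the difference? Only if the deletion pushes cells below threshold. In the VTA, most knockout somata may still produce a steady rise about a third as tall as the wild-type oscillations. I could end up with two matching bars concealing a large effect.

So I will outline cells regardless of activity and calculate (F − F0)/F0 with F0 fixed before the drug, since a sliding baseline could swallow a plateau. Onset will be when the whole field passes its baseline mean by two standard deviations. From the next minute I will take each soma's maximum and area. Those go on the slide beside example traces and the percentages. The knockout pattern is thinly documented, so I must see whether our movies actually show it.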